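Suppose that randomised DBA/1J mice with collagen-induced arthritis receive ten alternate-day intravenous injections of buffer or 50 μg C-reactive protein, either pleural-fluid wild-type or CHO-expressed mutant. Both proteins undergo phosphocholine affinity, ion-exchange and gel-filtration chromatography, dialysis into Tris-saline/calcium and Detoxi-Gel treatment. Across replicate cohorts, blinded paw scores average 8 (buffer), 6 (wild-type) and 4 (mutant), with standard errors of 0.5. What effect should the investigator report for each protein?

Because the proteins come from different sources, unequal endotoxin carryover is worth considering. Endotoxin can aggravate collagen-induced arthritis, while repeated exposure can induce tolerance. To explain these scores, though, an active dose would have to survive three chromatography steps and Detoxi-Gel, and then produce net protection. Even a residual 10 EU/mg would deliver only 0.5 EU per injection, roughly 0.05 ng, far below the microgram doses usually used to alter this disease. An endotoxin value for each lot is useful documentation, but contamination is an unlikely explanation.

Repeated injections could also raise antibodies to human CRP, and the mutant might clear at a different rate. That could influence their relative potency, but it would not undo the benefit measured with this regimen.

The investigator should report that both proteins reduced arthritis severity. Wild-type CRP lowered the mean paw score by 2 points (25%), and the mutant lowered it by 4 points (50%). Assuming independent groups, each difference has a standard error of about 0.71, giving approximate 95% confidence intervals of 0.6 to 3.4 and 2.6 to 5.4 points, respectively. At this dose, the mutant outperformed wild-type by 2 points, with an interval of about 0.6 to 3.4.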